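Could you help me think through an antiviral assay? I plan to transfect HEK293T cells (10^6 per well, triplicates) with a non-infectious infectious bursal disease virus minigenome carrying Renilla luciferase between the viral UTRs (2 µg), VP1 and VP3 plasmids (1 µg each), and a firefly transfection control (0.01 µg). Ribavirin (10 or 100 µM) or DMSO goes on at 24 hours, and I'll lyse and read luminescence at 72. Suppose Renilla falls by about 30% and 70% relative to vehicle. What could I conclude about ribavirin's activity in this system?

For the first 24 hours, a transfected cell makes minigenome RNA, VP1 and VP3 without any drug, and Renilla begins to accumulate. Ribavirin then enters and is phosphorylated, and its monophosphate inhibits IMP dehydrogenase, lowering GTP over several hours. Renilla made before dosing could blunt the apparent effect, but two further days of synthesis and turnover should leave a signal that mostly reflects the treated period.

A cell short of GTP may also divide more slowly and express less of every plasmid, which could mimic antiviral activity. This is plausible at 100 µM, although a million seeded cells will probably be near confluence during treatment, limiting differences in growth. To explain the whole result, general expression would have to fall by about 30% and 70%, and firefly in the same lysates should then fall comparably. For scale, a 20% firefly loss at the high dose would still leave about 63% inhibition after normalisation. Direct inhibition of Renilla is unlikely, since ribavirin bears little resemblance to coelenterazine and is greatly diluted when the medium is removed and the cells are lysed and assayed.

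The cell may also make some Renilla from plasmid-derived transcripts without VP1 acting on them. A well lacking VP1 would measure this background. However, background that behaves like ordinary plasmid expression should track firefly, so it would tend to dilute a selective effect.

Provided the decreases largely persist in the Renilla-to-firefly ratio, the reasonable conclusion is that ribavirin inhibits IBDV minigenome activity in a dose-dependent way, with half-maximal inhibition between 10 and 100 µM, very roughly 30 µM. This does not distinguish direct action on VP1 from GTP depletion, or establish activity against infectious virus. Guanosine rescue would be a useful next test of the mechanism.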